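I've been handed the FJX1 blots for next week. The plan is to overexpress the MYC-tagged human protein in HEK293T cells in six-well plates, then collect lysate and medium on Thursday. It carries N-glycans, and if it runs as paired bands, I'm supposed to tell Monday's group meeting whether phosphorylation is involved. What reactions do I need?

Separate digests could mislead me. In these cells and their medium, one FJX1 doublet survives Antarctic phosphatase alone and PNGase F alone, but collapses with both. Another merges with just PNGase F, so I'll score each pair individually.

I need four tubes per sample: untreated, phosphatase, PNGase F, and PNGase F followed by phosphatase. All get the same denaturation, buffers and protease inhibitors. I'll load the last two side by side and present any pair that merges only in the fourth tube as probably due to phosphorylation.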